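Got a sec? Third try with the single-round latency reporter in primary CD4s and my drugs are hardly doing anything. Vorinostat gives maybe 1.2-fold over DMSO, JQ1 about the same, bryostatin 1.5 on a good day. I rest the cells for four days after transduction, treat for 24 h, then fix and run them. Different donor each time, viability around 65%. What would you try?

I'd first add a CD3/CD28 or PMA/ionomycin control to find your ceiling. These drugs are often weak alone in primary cells, but I suspect high background is squeezing your window.

1. If DMSO is high and the control barely beats it, the cells are probably still activated. Rest them 7 to 10 days in low IL-2, checking that CD25 and CD69 fall.
2. If the control works, try 10 nM bryostatin plus 1 µM JQ1, reading at 24 and 48 hours.
3. Your viability is low, so use a fixable viability dye. If DMSO wells are also at 65%, remove dead cells before treating. Otherwise, lower the doses.
4. If even the control stays low, look for a constitutive cassette between the tat/rev exons. That can deplete Tat and Rev, though not always, so compare spliced tat/rev RNA with the parent construct's before switching to a downstream cassette.

Compare percentage-point increases within each donor, at matched infection rates. If the window stays narrow, sort the reporter-silent cells before treatment.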